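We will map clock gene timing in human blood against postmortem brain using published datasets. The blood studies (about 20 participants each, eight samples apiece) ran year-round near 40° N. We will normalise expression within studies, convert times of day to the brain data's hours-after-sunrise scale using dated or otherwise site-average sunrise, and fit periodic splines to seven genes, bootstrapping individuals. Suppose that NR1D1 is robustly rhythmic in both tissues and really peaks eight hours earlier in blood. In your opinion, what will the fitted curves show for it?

The use of site-average sunrise for undated samples stands out, because sunrise at 40° N moves roughly an hour and a half either side of its annual mean. With year-round recruitment, however, those errors fall in both directions and largely cancel. They would slightly flatten the blood curve and add uncertainty, while even uneven recruitment would shift it by only about an hour. Normalising within studies changes level and scale without materially moving the peak, and eight samples from each of about 20 people should locate a robust rhythm well. I expect two clear NR1D1 rhythms, with blood peaking about eight hours before brain and a bootstrap interval for the difference comfortably excluding zero.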